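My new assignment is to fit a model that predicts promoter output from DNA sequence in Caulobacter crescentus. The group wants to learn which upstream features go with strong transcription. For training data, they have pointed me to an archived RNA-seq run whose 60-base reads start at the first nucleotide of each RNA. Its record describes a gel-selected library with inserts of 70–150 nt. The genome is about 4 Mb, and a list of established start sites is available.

The model will learn any bias in my counts, so those come first. I cannot treat 70 nt as a true minimum. Gel-selected libraries can have adapter in about half their reads, which end-to-end mapping largely throws away. Promoters with short products would then be labelled inactive. Yet lumping recovered reads in with the rest could label those same promoters highly productive. I need labels that are split by insert length.

First I will scan the raw file for the 3′ adapter and draw a histogram of where it appears. If the archive omits its sequence, I can identify it as the recurring stretch after the genomic part of the reads. A clean default quality report would not settle this.

Next comes 3′-only trimming, with lengths logged, followed by end-to-end mapping of both clipped and intact reads. Unless adapter proves rare and almost everything maps whole, I will pass the failures through exact prefix searches, removing one base per pass and withdrawing each read once it hits. Without adapter after the hit, I cannot distinguish a short insert from an error or mispriming.

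A k-base prefix has about 2G/4^k accidental matches, which for G of 4 million is 0.03 at 14 nt. I will begin with that cutoff, tune it on shuffled reads, and keep shorter matches out of training as tentative.

Each read then contributes its first base, on its strand, split equally among tied locations. I will maintain separate totals for full-length reads, adapter-verified short inserts and other prefixes, plus unique-only versions. Before fitting, I will confirm that the mapping gain agrees with the number of mappable adapter-containing reads and that recovered ends cluster at established starts.

Finally, I will model full-length and short counts separately and recheck the features on unique reads. I will not label the short class abortive, since random priming can also shorten inserts.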